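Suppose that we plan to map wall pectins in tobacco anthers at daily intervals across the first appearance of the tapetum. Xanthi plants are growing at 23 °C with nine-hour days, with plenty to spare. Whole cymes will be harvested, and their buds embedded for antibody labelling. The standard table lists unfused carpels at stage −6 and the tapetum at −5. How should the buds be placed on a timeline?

These two stages are defined in different organs, so nothing guarantees that one ends when the next begins. A condition that is slow to disappear overlaps its supposed successor, and ordering specimens by it squeezes several days into one point.

Here, calling every open-carpelled bud "pre-tapetal" would make wall changes that accompany the tapetum seem to anticipate it. Under this regime the inner tapetum is evident about three days after carpel initiation, and fusion follows some two days later. Unfused carpels therefore cannot stage the anther, and buds need independent ages.

Measure corollas daily on spare plants, checking that successive flowers have similar exponential growth rates. Find the intervals between their reaching a reference length R, and average these by cyme position. For each harvested cyme, calculate n + ln(Ln/R)/ln(Ln/Lnext), where flower n is the youngest exceeding R, Ln is its length and Lnext is the next flower's. Convert index differences into days to align cymes, then subtract successive intervals to age the younger buds. Score carpels, inner tapetum and outer tapetum separately in each. Since ages are uncertain by about a day, plot the labelling against pistil length as well.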